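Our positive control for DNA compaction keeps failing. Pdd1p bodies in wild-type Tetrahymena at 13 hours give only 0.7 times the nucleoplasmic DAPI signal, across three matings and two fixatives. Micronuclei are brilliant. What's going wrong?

Probably nothing is wrong with your staining. Tetrahymena Pdd1p bodies are normally DAPI-dim, which fits a ratio that holds across three matings and two fixatives. They stain intensely with anti-DNA antibody, so their DNA is probably concentrated but binds DAPI poorly, for unknown reasons.

For DAPI, I'd make the micronucleus your positive control, comparing its mean intensity with anlage nucleoplasm in the same cell, with neither saturated.

To assess the bodies themselves, take these in order:

- Co-stain with an antibody against double-stranded DNA and anti-Pdd1p from another host species. Outline bodies from Pdd1p alone, and expect a ratio above 1 for the DNA antibody. Check that DNase, or omitting that antibody, removes the signal. Report relative staining, since binding also depends on accessibility. Other dyes, including propidium iodide, may share DAPI's bias, so validate them against the antibody.
- Your masks may average a dense rim with a dim core, since mature bodies can be doughnut-shaped. Draw line profiles through single confocal sections and measure the two separately.
- Thirteen hours may miss peak compaction. Compare 12, 14 and 16 hours, staging cells by nuclear morphology, though bodies may be largely gone by 16.

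If you need to show compaction of the eliminated DNA itself, measure the volume occupied by eliminated-repeat FISH signal before and after bodies form, bearing in mind that DNA loss also shrinks it. Electron microscopy is the fallback.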